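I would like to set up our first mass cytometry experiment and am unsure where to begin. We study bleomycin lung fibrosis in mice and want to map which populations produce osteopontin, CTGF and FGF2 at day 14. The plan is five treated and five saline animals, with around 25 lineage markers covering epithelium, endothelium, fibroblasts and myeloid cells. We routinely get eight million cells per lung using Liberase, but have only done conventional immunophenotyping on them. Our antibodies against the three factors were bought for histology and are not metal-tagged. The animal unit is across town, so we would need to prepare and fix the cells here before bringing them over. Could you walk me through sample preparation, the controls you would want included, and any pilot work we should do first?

Start by validating your three antibodies by conventional flow, because histology antibodies often fail in suspension. All three factors also bind cell surfaces, and staining after permeabilisation detects surface and internal protein together, so cells that capture them can look like producers even with brefeldin. I'd proceed as follows:

1. Pilot on two bleomycin and two saline lungs. Compare immediate fixation with four hours at 37°C in brefeldin A (5 µg/mL). Osteopontin and CTGF are secreted and may need trapping, although culture can alter expression. FGF2 bypasses the Golgi, so brefeldin won't help it. Capture in your digests is uncertain, so stain matched aliquots intact and cold (surface) or after permeabilisation (total). After background subtraction, total minus surface roughly estimates each population's internal signal.
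2. Check specificity using known producers, such as bleomycin macrophages for osteopontin and TGF-β-treated fibroblasts for CTGF, against knockout or knockdown cells and secondary-only controls.
3. Have the facility metal-tag the successful antibodies, usually 100 µg each, free of BSA and gelatin. Assign sensitive channels, retitrate and rehearse the full panel, checking that lineage epitopes survive Liberase and fixation.
4. On day 14, perfuse and digest with Liberase plus DNase, alternating treated and saline mice. If the pilot recovers little epithelium, instil dispase first. Filter, lyse red cells and take three million cells per mouse, including brefeldin from digestion onwards if it helped. If pilot surface staining was appreciable, take a second aliquot.
5. Label dead cells with cisplatin (about 1 µM, five minutes, serum-free) and quench with staining buffer. Fc block and stain any fixation-sensitive markers on ice, adding the factor antibodies to the second aliquot only. Wash, then fix in fresh 1.6% formaldehyde for ten minutes. Wash and transport cold.
6. Palladium-barcode and pool all ten samples for uniform staining, pooling surface aliquots separately. Stain the remaining surface markers, permeabilise and stain the factors in the main pool only, adding heparin (100 U/mL) to both pools to reduce eosinophil background. Refix and incubate in iridium overnight.
7. Acquire with normalisation beads at about 300 events per second, aiming for 200,000 to 300,000 cells per mouse. Expect to lose half or more of your cells overall.

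Include a metal-minus-one control for each factor in each stain, your positive and negative cells, and aliquots without brefeldin if you use it. Judge background within each population and treat each mouse as one replicate. Keep buffers in new plastic, since washed glassware can carry barium.

Reserve a lobe before digestion to confirm fibrosis and run RNAscope for Spp1, Ccn2 and Fgf2 with lineage markers. That distinguishes production from uptake and is your fallback if an antibody fails. Call a population a producer when internal protein and transcript agree.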